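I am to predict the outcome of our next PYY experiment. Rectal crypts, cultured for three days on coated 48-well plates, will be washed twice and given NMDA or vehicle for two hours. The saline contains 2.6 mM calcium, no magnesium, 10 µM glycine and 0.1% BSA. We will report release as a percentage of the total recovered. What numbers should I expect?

The calculation trusts an attached population to remain through several exchanges of fluid. Such exchanges can shift material that seemed secure, and nobody notices unless they look again. I remember that rinsing freshly printed gene-delivery arrays can contaminate adjacent spots, perhaps by carrying vector or barely attached cells across.

My movable material is the crypts. Those lost in the washes would lower the hormone signal. Those lost during incubation would reduce the lysate, raising percentage release even with vehicle. I could get impressive percentages from nearly empty wells.

The particular hazard is that established crypts can detach rapidly without magnesium, and calcium does not prevent it. This is thinly documented, so I cannot predict how many would go. I will propose 1.2 mM magnesium throughout, reducing it for stimulation only after a full-length pilot shows equal retention and normal secretion at 0.6, 0.3 or 0.1 mM. In every run I will recheck attachment, spin the supernatants, and distrust any rise accompanied by lower total PYY.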